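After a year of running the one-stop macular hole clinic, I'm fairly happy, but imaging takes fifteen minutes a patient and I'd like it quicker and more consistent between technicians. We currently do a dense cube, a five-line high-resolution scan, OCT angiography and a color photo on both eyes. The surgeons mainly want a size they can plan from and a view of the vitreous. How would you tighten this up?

I'd build the protocol around a radial OCT scan and drop routine angiography and color photography, which rarely change the plan for an idiopathic hole.

1. Replace the five-line scan with 24 radial lines, 6 mm long, centered on the hole. Holes are often oval and can point any way, so parallel lines can miss both the center and the long axis and undersize them. These patients often fixate eccentrically, so have technicians center manually, with a fixation target for the other eye.
2. Keep the dense cube on both eyes, for checking centration and screening the fellow eye.
3. Add one 9 to 12 mm line through the fovea and disc in each eye, with the retina low in the frame to show the posterior hyaloid.
4. Define size as minimum linear diameter. In the 1:1 µm display, pick the meridian where the hole is widest and measure its narrowest gap, parallel to the pigment epithelium and avoiding any operculum. Record the scan mode, and save the caliper image.
5. Store everything as one preset, with a centration check before the patient gets up.

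If your device lacks radials, use a small raster with lines about 30 to 50 µm apart. It can still miss the long axis, so flag holes just under 250 or 400 µm as possibly larger. Keep angiography and photographs on request for suspected neovascularization or other disease.

I'd aim for five to seven minutes. Try it on twenty patients, each scanned by two technicians, looking for agreement within about 60 to 80 µm. Note the changeover date, because recorded sizes may rise, and give the surgeons the horizontal value too, since the usual cutoffs rest largely on horizontal scans.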